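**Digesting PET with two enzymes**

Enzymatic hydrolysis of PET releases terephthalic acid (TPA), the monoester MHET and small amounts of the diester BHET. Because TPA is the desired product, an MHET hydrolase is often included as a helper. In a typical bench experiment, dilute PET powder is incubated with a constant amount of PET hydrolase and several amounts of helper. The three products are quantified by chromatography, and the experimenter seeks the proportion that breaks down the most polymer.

The best proportion depends on reaction time, so a single endpoint cannot establish it for other harvest times. Free helper can impede depolymerization from the first hours, even at low doses. Its benefit must wait until MHET would otherwise have reached inhibitory levels. The dose curve can consequently slope downward after one day and show an intermediate peak after two. Purity may improve throughout, concealing the early loss.

Prepare helper-to-hydrolase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1 at the intended solids loading. Analyze them at 12, 24, 36 and 48 hours, and later if the curves are still converging. Conversion equals the combined moles of products times 192.2 g/mol, divided by initial PET mass. Express each value relative to the simultaneous helper-free control. The helper has repaid its cost when this ratio rises through one. Select the dose at the planned harvest time and confirm it separately.

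This behavior has not been seen consistently, and its mechanism is unsettled. Test your own pair with a catalytically inactive helper, which exposes interference without removing MHET.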